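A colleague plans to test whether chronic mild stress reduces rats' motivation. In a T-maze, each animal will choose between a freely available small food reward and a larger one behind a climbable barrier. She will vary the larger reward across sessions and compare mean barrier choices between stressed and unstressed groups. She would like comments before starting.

Add a count of rats that climb on every free choice, since means cannot separate a few constant climbers from a generally keen group. In some human grip-task samples, people who always choose hard are overrepresented in depression and inflate apparent low-reward willingness. Even there, labs report conflicting results, so for rats this is something to check.

Compare groups at each reward with and without constant climbers. A large-reward deficit that needs their exclusion remains tentative, because exclusion could manufacture it. Proceed, reporting both versions if climbers are numerous, unevenly spread or shift the estimates.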